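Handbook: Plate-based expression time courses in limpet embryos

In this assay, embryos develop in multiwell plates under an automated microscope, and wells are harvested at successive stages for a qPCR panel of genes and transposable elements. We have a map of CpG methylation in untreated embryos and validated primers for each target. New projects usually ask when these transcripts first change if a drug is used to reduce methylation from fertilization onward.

Most newcomers would fill the plate with a favorite mammalian inhibitor and aim to halve methylation. However, cytidine analogs transfer poorly even between related invertebrates, and that target may be unreachable in viable embryos. Steps 1, 3 and 4 matter most.

1. Compare several compounds with matched solvent wells. Include zebularine at 10, 25, 50 and 100 µM and GSK-3484862 near 5 µM. Zebularine gives a slight loss in Owenia, where decitabine and 5-azacytidine derail development. All three are toxic in Nematostella, where GSK-3484862 removes most methylation without visible defects. Only your pilot can show what suits limpets.

2. Score first cleavage, gastrulation, survival, size and larval organs, including the gut, ciliary band and apical organ. Tally arrested or disorganized embryos apart from patterned but underdeveloped larvae, since the latter may be usable.

3. Run shallow enzymatic methyl sequencing with conversion controls on at least three independent crosses, because deformity does not prove demethylation. Divide methylated CpG calls by all CpG calls, subtract each treated value from its paired control, and report absolute and relative loss.

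4. Allow about 8(s/d)² + 2 crosses for 80% power, where d is the pilot loss and s is the standard deviation of paired differences. If s equals d, that means ten crosses. Extra wells from one cross do not count.

5. Take the lowest dose that consistently demethylates while sparing gastrulation and the body plan. Demanding perfect larvae or a large loss could exclude your only workable treatment.

6. Verify the global loss again during the time course. Analogs trap methyltransferases and cause scattered loss, so individual regions may never reach significance.

7. Check that responding targets were methylated in controls, since changes elsewhere suggest indirect or off-target effects. Separate intergenic transposable elements from copies that could reflect host gene transcription.

8. Seek independent evidence, such as genetic disruption, before claiming causation, because an effective drug can also be toxic.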